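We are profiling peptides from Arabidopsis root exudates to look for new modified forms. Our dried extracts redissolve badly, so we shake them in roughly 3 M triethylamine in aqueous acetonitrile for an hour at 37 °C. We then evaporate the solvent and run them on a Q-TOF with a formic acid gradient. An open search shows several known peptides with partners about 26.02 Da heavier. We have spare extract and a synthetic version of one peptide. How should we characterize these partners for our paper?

Find out first whether your solvent made them. Triethylamine can contain acetaldehyde, which condenses with a peptide's N-terminal amine to give a Schiff base 26.016 Da heavier. Simply repeating the preparation could reproduce the peaks and make them look biological. Switching to a new or distilled bottle would not settle it, because those can carry the aldehyde too.

1. Gauge the exposure by multiplying amine concentration by aldehyde fraction. The rough, indirect figure of 0.05–0.07% applies to tripropylamine, but if your reagent is similar, 3 M would supply around 2 mM aldehyde. That probably far exceeds your peptide concentration, though it cannot tell you the yield.

2. Search again with a variable N-terminal addition of C₂H₂. Partners should lie 26.016 divided by the charge above their parents in m/z.

3. Verify the accurate masses and inspect the fragments. The b series should move while the y series stays put. Reaction at lysine is possible, although the N-terminus is the better supported site.

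4. Make scavenged solvent, which is the key step. For each millilitre of neat triethylamine used, add about 47 µL of n-propylamine, or 8 mol%. Let the solution sit for 20 minutes at room temperature before it touches peptide. Consider another base if you plan amine-reactive labeling, as the additive will compete.

5. Prepare both extract and synthetic peptide with no triethylamine, with your present solvent and with scavenged solvent. Treat extra synthetic peptide with acetaldehyde as a positive control. Partners seen only with your present solvent are artifacts. Those that persist without triethylamine deserve further study.

6. For direct evidence about the bottle, use headspace GC-MS. A clean proton NMR spectrum cannot exclude traces, and the Schiff color test is only qualitative and varies with pH.

These adducts are reversible but can survive an acidic gradient. Both the reaction and the remedy have been examined on few peptides, so measure what remains in your own extracts before reporting new forms.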